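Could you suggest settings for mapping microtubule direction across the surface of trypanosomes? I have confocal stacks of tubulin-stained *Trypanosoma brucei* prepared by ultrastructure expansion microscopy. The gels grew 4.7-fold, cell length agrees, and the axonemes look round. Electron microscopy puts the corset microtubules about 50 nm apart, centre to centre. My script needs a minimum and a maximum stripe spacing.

Measure the spacing before entering either limit. Multiplication predicts 235 nm, but expect about 300 nm, an apparent sixfold expansion. Structures within a cell can expand differently, so your checks cannot calibrate the corset.

Fourier-transform about ten flat corset patches and search perpendicular to the stripes over 190–470 nm, using period = 1/frequency. Centre your window on the mean dominant period and cover the variation between patches, probably with about 240–380 nm. The evidence for 300 nm is limited to one protocol, so let your own patches decide.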